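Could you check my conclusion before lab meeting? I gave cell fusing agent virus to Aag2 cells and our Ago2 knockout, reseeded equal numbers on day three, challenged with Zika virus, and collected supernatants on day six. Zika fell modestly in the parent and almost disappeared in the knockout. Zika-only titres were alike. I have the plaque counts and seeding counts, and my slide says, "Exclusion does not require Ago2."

The much stronger suppression in your knockout is the warning sign. Without RNAi, the first virus may be damaging those cells, and that is the leading untested explanation. Day-three counts miss later injury, while Zika-only controls lack the virus responsible. Damage could hide a complete loss of normal exclusion, so change the slide to "Ago2's role is unresolved."

First, follow both lines through day six with the first virus alone, reseeding as before. Photograph them, run MTT, and calculate 100 × infected signal / mock signal within each line. Report this beside log10(Zika-only titre / pre-infected titre), flagging titres near the detection limit. Your conclusion becomes defensible only if both lines stay comparably healthy.

If the knockout suffers, make the parent your main model. Add an unrelated challenger, since suppression confined to damaged cultures suggests a nonspecific effect. Also try persistently infected cultures once growth and titres settle, which may take 10–30 passages. The knockout may not survive, and persistence lowers virus output, so this comparison cannot isolate damage.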